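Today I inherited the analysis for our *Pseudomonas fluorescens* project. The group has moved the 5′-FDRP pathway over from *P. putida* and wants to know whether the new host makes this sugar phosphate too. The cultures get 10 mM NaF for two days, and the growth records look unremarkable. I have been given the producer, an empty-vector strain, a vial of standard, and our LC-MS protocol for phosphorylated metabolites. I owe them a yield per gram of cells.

Ordinarily I would extract washed pellets, but that counts only what the cells retain. In fluoride-fed *P. putida*, 5′-FDRP can lie mostly in the medium, charge notwithstanding. Our growth records don't reassure me, since fluoride can damage membranes while a culture keeps growing. I can't assume this species behaves the same way, so I have to measure the split.

Above all, I will save and assay the supernatant, with standards reaching well below one micromolar. I will also keep the wash and spike spare pellets before extraction, so that handling losses don't pass for empty cells. Concentration times volume divided by recovery gives me M, W, and P for medium, wash, and pellet. The yield is their sum over dry weight, and the share outside is M/(M + W + P).

At 24 hours I will stain both strains with propidium iodide, comparing NaF, equimolar NaCl, and no added salt. Extra fluorescence per unit of cell density with NaF alone would implicate fluoride, though it wouldn't tell me whether the product leaks or is exported.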